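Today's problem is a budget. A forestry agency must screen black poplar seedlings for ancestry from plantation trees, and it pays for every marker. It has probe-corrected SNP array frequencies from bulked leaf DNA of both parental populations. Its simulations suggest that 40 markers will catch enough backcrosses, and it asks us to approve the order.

The word that should stop you is "bulked". Such measurements can overstate Fst, possibly by missing rare shared alleles, so the agency may buy too few markers. Testing on spare bulks repeats the error.

Retype some constituent trees singly to measure the excess Fst. Move apparently fixed frequencies inward by 0.025. Then, for each frequency f in each population, sample Beta(kf, k(1 − f)) until a value lands closer to the opposite population. Begin at k = 200, lowering it until the excess is gone. Size the order from simulations using these deliberately pessimistic frequencies.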